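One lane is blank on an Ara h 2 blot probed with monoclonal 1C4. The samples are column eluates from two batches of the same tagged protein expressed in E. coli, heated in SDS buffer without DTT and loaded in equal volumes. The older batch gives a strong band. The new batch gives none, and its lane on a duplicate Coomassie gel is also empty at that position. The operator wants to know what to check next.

Treat this as missing protein and troubleshoot the preparation. Antibody 1C4 can give false negatives when natural Ara h 2 from roasted peanuts is run unreduced. Both of these samples are bacterial recombinants, and 1C4 detects the folded recombinant with or without reductant. The older batch is therefore a suitable control, and the empty stained lane independently points to little or no product. There is no reason to change the loading buffer.

1. Measure protein in the new eluate and confirm that the correct fraction was loaded.
2. Run the saved uninduced cells, induced cells, soluble lysate, pellet, flow-through and washes beside the older batch.
3. Stain and blot as before, and find the stage at which the product disappears.

If the induced cells lack it, check the construct and the inducer. If it stays in the pellet, address lysis and solubility. If it appears in the flow-through or washes, check the resin and binding buffer. If it enters the column and never emerges, review the elution conditions.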